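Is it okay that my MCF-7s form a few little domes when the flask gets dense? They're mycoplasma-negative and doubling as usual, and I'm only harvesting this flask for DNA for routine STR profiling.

Yes, that's normal for MCF-7. The cells retain enough epithelial polarity to form tight junctions and transport ions and water, so once they are confluent, fluid collects beneath patches of the monolayer and lifts them into little blisters. Domes have no effect on an STR profile, so go ahead and harvest.

Trypsinize as usual, allowing an extra minute or two if the dense sheet is slow to release. About one to two million cells is plenty, and staying below roughly five million avoids overloading a typical spin column. Wash the pellet once in PBS, then extract it or freeze it dry at minus 80 degrees Celsius. Providers commonly want around 20 microliters at 10 to 50 nanograms per microliter, though many also accept pellets or cells spotted on a card, so check their form before extracting.

When the profile comes back, compare it with the MCF-7 entry in Cellosaurus using its CLASTR search tool. A match of 80 percent or more is the usual threshold, and an occasional allele difference is common in a line this widely passaged. Record the passage number with the report so that you can tie it to your frozen stocks.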